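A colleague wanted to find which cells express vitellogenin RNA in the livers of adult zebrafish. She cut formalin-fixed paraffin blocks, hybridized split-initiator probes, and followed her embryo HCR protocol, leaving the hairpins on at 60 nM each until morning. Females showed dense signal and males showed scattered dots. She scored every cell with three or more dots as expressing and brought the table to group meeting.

The weakly positive cells cannot yet be interpreted. That much hairpin, left that long, can generate dots independently of any transcript, and only three are needed to cross her cutoff. She has no control showing how often this happens.

Her long incubation is worth retaining, because fixed liver is autofluorescent and a quick amplification would give fainter true signal. The setting to change is concentration. She should repeat the overnight stain at 6 nM per hairpin, a 1:500 dilution of 3 µM stock.

That figure comes from limited experience with other specimens, so she should run 20 and 60 nM beside it on serial sections. Each concentration needs a slide without probes, and one further slide without hairpins will reveal the liver's own fluorescence. The right choice is the lowest concentration at which hepatocytes from mature females remain reliably detected.

She can then reset her cutoff from the new counts and check it by eye. Wherever this abundant transcript forms unresolved patches, she should report integrated intensity.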